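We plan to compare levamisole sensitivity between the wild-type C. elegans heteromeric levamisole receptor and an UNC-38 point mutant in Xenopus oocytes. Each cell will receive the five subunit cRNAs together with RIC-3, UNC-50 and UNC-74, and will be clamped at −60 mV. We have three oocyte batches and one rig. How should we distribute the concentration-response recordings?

Best answer: Your whole schedule rests on one mixture of helpers, so first ask where that mixture comes from. Speculative pools can yield less current than a single member, possibly because a partial, overexpressed set disturbs assembly. With a silent homomeric receptor, that can hide a useful helper and waste every batch.

That trap requires candidates whose joint effect is unknown. RIC-3, UNC-50 and UNC-74 are the established set for exactly your receptor and are known to work together, so inject all three as planned.

Put both genotypes in every batch, using identical cRNA amounts. Record them on the same days, alternating wild type and mutant, and aim for perhaps five complete curves of each per batch. Normalise each curve to its own maximum, fit each cell separately, and compare log EC50 values with batch as a blocking factor.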